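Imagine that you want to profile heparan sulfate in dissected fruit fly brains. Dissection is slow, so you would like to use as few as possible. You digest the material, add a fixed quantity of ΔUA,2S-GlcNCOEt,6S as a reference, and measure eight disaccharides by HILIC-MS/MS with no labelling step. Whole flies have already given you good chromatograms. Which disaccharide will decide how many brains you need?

Most people pick the trisulfated one and start softening the source. Check the reference compound first. It can contribute background to its closest lookalike, ΔUA,2S-GlcNAc,6S, and using fewer brains does nothing to shrink that background. Eventually it buries the real signal.

So inject the reference alone, several times, and read every analyte's transitions. Then double the dose. If a peak doubles too, you are adding it yourself. Use less reference, provided its area stays precise, or find a cleaner lot. When that blank is clean, you can turn to fragility.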